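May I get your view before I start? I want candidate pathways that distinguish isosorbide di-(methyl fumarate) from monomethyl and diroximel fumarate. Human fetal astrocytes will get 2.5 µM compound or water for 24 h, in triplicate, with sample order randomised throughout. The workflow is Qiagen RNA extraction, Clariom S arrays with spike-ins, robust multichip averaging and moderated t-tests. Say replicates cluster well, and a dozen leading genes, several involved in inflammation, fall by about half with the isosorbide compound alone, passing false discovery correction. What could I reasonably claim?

The main thing to weigh is what equal molarity means for these compounds. The isosorbide compound carries two methyl fumarate groups, whereas the other two carry one each, and monomethyl fumarate is charged and should enter cells less readily. Your 2.5 µM treatments could therefore deliver different amounts of reactive fumarate. If the response is steep, that could produce a halving with one compound and little change with the others. This leaves the difference at your chosen concentration intact, but you couldn't yet say whether it reflects greater potency or a separate mechanism. Comparing NRF2 targets such as NQO1, HMOX1 and GCLM on the same arrays will give you a first indication.

A gene can also pass correction for one compound and narrowly miss for another while responding almost identically. That would matter if the comparators lowered these genes by, say, 35 to 40%. If they stay near the water control, a twofold separation with tight replicates is convincing, and direct moderated contrasts between compounds will establish it without further experiments.

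Toxicity could lower inflammatory transcripts too, but it seems unlikely at this low concentration. Enough injury to halve them should leave a broad stress signature and probably a lower RNA yield.

You could reasonably claim that, at 2.5 µM for 24 hours in these fetal astrocytes, isosorbide di-(methyl fumarate) lowers a set of genes, including inflammation-related ones, in a way not seen with monomethyl or diroximel fumarate. That meets your aim of nominating candidate pathways, so I would go ahead. Draw the pathways from the full ranked contrasts, since a dozen genes gives little basis for enrichment. Because the cells are unstimulated, describe the effect as reduced basal expression. A qPCR concentration series and a cytokine challenge would then test whether it is compound-specific and functionally anti-inflammatory.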